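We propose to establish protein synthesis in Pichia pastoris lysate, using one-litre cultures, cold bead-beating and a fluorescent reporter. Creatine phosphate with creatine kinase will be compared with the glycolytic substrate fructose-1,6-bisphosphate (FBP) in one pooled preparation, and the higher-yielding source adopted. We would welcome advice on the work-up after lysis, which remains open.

Reviewer's comment: One preparation is to serve two dissimilar candidates, so choosing it may also choose the winner. Molecular modellers meet this when a single charge-scaling factor suits magnesium but weakens calcium binding, creating a spurious preference.

Conventional desalting would favour the self-sufficient kinase system, probably by depriving glycolysis of small molecules. You might then discard FBP, although in crude Pichia lysate it can give roughly double the yield, on the sparse evidence available.

Please stop the work-up after clarification, and gel-filter or dialyse only an aliquot. Cross both preparations with both sources, starting at 20 mM and 35% lysate, and tune each source separately. Desalted lysate supplemented with NAD and phosphate apparently cannot stand in for the crude arm, where added NAD may itself cost you yield.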